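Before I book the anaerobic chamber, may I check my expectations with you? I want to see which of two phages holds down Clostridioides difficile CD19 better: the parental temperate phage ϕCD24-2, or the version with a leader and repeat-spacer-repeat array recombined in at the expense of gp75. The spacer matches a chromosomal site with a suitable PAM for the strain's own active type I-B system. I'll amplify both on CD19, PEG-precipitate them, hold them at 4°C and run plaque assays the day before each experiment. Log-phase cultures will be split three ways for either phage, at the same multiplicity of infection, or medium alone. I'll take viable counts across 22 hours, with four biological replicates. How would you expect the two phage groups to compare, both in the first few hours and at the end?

Let's draw what each infection does. The parent either lyses its host or lysogenises it, leaving a survivor immune to further infection. The engineered phage adds another way to die, because its guide RNA directs the host's own Cascade and Cas3 against the chromosome. Many cells that would have survived as lysogens should therefore be killed.

Now suppose we got a misleading comparison despite good titres and healthy untreated cultures. Working backwards, we might suspect that inserting the cassette and losing gp75 changed the particle, its yield or its stability. To explain a tenfold difference in survivors, that would need to change the effective dose or infection kinetics substantially. But we are using one host and matching infectious titres measured the day before, which absorbs differences in yield and storage losses. A small array is also unlikely to disturb packaging. Subtle kinetic effects remain possible, but I would not expect them to decide the ranking.

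What a plaque assay cannot see is whether the spacer is still there. We amplify on the very strain it targets, so recombination between the repeats could produce a phage that behaves like the parent. Those variants would need to make up much of the stock to erase the advantage. Since lytic growth can finish despite damage to the host chromosome, a takeover in a few passages seems unlikely, and PCR across the array would settle it cheaply.

We should therefore expect both phages to lower viable counts in the first few hours, with a faster, deeper fall for the engineered one, perhaps an extra one or two logs as a rough estimate. Both remain temperate, so lysogens that have lost or escaped targeting, along with phage-resistant cells, should then regrow. The engineered group should rebound later, but by 22 hours we should see substantial recovery in both, with the gap narrowed or gone.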